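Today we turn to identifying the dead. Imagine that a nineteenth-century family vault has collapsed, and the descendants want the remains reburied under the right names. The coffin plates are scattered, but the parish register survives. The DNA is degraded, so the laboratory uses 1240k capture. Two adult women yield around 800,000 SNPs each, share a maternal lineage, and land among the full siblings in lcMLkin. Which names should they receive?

You will be tempted to search the register for two sisters. But that label depends on one number, k0, the proportion of the genome where neither copy is shared by descent. It ought to be zero for mother and daughter and a quarter for sisters. The program can overshoot so far that a mother and daughter sit inside a perfectly neat sibling cluster, even with data this good. We don't know how commonly, or exactly why. So you look along the chromosomes every time, because the wrong names may fit the register beautifully.

Make two pictures. For the first, you need upwards of about 500,000 SNPs per person. Impute each on her own with GLIMPSE, run ancIBD, and plot every pair by how many segments exceed 12 centimorgans and what they add up to. A mother and daughter share practically the entire autosomal genome in a few enormous pieces. Sisters share some three quarters, chopped more finely.

The second picture needs no imputation. Pick one read per person per SNP, and plot the proportion that disagree, megabase by megabase. Call the rate for unrelated local people b. Think of sisters as terraces, with long steps at b, 0.75b and 0.5b. Mother and daughter are a level road at 0.75b. Notice that the average height is identical!

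Is a bump real? Its standard error is about sqrt(p(1−p)/n), for rate p and n SNPs. Suppose b is 0.24, so the steps are 0.06 apart. A hundred SNPs give an error near 0.04, which is too blurry, but a thousand give about 0.012. Widen your windows accordingly, and put known pairs of both types, similarly covered, alongside.

When the pictures agree, believe them over k0. When they clash or stay blurry, tell the family only that these are first-degree relatives. Sisters take one generation, mother and daughter two. Which is the daughter? She is the one also related to the father's kin. Dying older doesn't make a woman the mother, so without such evidence leave it open. And before anyone carves a stone, check your tree against everybody's sharing, and look for runs of homozygosity, because cousin marriage alters these predictions.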